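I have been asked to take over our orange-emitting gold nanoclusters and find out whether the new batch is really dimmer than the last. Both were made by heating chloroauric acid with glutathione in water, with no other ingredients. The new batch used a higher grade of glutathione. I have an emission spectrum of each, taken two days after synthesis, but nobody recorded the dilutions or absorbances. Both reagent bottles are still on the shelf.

Most people would start by remaking both batches side by side and measuring their quantum yields. Is there a reason to do anything else?

The switch to a cleaner reagent gives me pause, because with bovine serum albumin as the template, a cleaner-sounding product may also be defatted. Albumin's bound fatty acids modestly brighten its gold clusters. In that system I would buy high-purity protein that had not been defatted, or add six palmitic acid molecules per defatted albumin.

But our flask contains only gold, glutathione and water. Glutathione is a small tripeptide with no fatty acid binding pockets, so neither grade had bound fat to lose. I have no reason to add palmitic acid.

I will therefore run the ordinary comparison, with replicate batches from each bottle, read dilute and at equal ages. Against a suitable reference r, QY = QYr × (I/Ir) × (Ar/A) × (n/nr)², where I is integrated emission, A is absorbance at the excitation wavelength and n is refractive index. If the yields agree within batch scatter, either bottle will do.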